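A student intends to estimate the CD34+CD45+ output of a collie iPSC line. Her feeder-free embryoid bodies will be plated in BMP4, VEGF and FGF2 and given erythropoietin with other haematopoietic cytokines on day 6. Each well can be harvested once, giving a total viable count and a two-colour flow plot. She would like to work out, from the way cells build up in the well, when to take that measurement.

Begin with what a harvest counts. The number of double-positive cells in a well equals all those that have entered that state, minus all those that have died or lost either marker. The round-cell count follows a different balance, since a cell can remain round without carrying both markers. The two counts therefore need not peak together.

In this canine protocol they peak far apart. Double positives are seen mainly on days 6–7 and are undetectable by day 9, whereas round cells accumulate through day 18 and become overwhelmingly erythroid. A brief primitive-type wave probably accounts for this, though that is untested and the medium switch might be the cause. Either way, extra days will not accumulate the wanted cells.

She should therefore sample on day 7 and calculate output as total viable cells multiplied by the double-positive fraction, initially pooling floating and adherent cells.

The collie line's own window is unconfirmed. Replicate, isotype-controlled counts on days 5–9 and any intended later date will locate it. She should use day 7 unless another day clearly exceeds it.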